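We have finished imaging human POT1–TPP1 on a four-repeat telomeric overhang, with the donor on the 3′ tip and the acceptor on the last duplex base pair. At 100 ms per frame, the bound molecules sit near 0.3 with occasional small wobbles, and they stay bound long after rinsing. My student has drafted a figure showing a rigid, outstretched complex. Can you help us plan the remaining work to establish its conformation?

Hold the figure until you have tried other acceptor sites. Tight binding does not imply rigidity, and those wobbles could be the tip visiting duplex DNA away from your dye. Moving the acceptor four or five base pairs puts it nearly on the opposite face, and a 2 nm change in separation can raise FRET from 0.4 to 0.9.

1. Keep the tip donor and compare the junction acceptor with ones about four and eight base pairs inside, under identical conditions.
2. Measure bare and bound baselines for each.
3. Inspect hundreds of traces at your current frame rate, report the dynamic fraction, and compare the distributions from dynamic traces.
4. Use the widest reproducible range for kinetics. The highest FRET roughly locates the closest approach, which need not be deepest.
5. Check that spikes survive washout, are independent of protein concentration, and come from complexes that resist competitor DNA. Values above folded bare DNA argue against refolding.

Your quiet traces do not prove hidden looping either. They show only that no close approach to the junction was detected at 100 ms.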